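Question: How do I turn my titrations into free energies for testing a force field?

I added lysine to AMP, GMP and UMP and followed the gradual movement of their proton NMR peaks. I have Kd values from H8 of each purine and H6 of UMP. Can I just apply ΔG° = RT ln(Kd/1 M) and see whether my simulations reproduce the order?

Best answer: Converting directly is the natural first move, but other protons might reverse your order. Fit each resolved, nonexchanging proton alone, distrusting extremes from small or almost straight curves. Then fit one shared Kd per nucleotide and convert that, showing the spread among protons. If large, saturating shifts disagree, report their apparent constants separately instead. Drop each proton in turn, and test your simulations only against orders that survive. Pooling is unvalidated for amino acid–nucleotide pairs, so get confirmation from another experimental technique before blaming the force field.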